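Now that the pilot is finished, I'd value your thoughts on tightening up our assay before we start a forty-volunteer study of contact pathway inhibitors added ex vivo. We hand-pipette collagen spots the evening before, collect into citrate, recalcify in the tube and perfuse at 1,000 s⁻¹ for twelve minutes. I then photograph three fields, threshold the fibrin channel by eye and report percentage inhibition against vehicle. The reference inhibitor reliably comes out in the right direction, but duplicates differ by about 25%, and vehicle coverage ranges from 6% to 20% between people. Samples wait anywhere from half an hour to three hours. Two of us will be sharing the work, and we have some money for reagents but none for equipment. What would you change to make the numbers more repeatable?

I'd fix sample age first, because contact activation continues in citrate and platelets change over three hours. Some of the spread between donors is biological and will remain.

1. Start runs within a fixed window, such as 30 to 90 minutes after collection, staggering donors. Discard the first tube, keep blood at room temperature and randomise treatment order.
2. Recalcify each aliquot immediately before its run, with a timed delay, such as 30 seconds. Fix inhibitor preincubation at ten minutes.
3. Standardise spots with one collagen lot, a template under the coverslip and a fixed volume, such as 1 µL at 100 µg/mL. Coat in a humid box, then block with 1% BSA.
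4. Photograph five preset positions at fixed exposure, avoiding spot edges. Use one Fiji macro on coded files, with its threshold set from a hirudin control.
5. Run vehicle in duplicate and the reference inhibitor for every donor. Analyse paired coverage values, keeping percentage inhibition secondary, since dividing by 6% magnifies noise.
6. Have one person run all of a donor's conditions, and buy enough of each reagent lot for the whole study.

Reanalyse the pilot images first to see how much scatter comes from thresholding. Then both run split samples from three to five donors, aiming for duplicates within about 15%. If low coverage still dominates the noise, try overlaying the collagen with about 500 pM tissue factor and reading at eight minutes. This raises fibrin and can enlarge the absolute effect of FXIIa inhibition at your shear. It varies between labs, so titrate against your reference inhibitor, or try 300 s⁻¹ instead, before locking the protocol.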